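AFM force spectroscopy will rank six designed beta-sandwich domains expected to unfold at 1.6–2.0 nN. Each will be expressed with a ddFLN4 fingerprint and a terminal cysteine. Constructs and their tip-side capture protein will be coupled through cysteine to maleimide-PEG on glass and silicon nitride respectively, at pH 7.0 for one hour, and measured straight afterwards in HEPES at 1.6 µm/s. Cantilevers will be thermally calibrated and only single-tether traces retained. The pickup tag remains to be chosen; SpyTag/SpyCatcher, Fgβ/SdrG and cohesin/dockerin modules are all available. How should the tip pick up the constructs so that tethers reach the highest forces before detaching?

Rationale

A domain can be scored only if every other link in the tether outlasts it, so the pickup must routinely hold beyond 2 nN. Cohesin/dockerin complexes generally fail at several hundred piconewtons, and even the strongest fall well short of the required range. They would reveal the ddFLN4 fingerprint and then release before the designs unfolded.

SpyTag/SpyCatcher appears attractive because it is covalent. Yet each successful pull must then end by breaking a bond, leaving the capture protein occupied or torn from the tip. Activity would decline quickly, forcing cantilever changes whose calibration errors could rival the spacing between six designs. Covalency also offers limited headroom, since the surface linkages themselves begin failing in the low nanonewton range.

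Fgβ/SdrG typically withstands slightly more than 2 nN at this pulling speed and rebinds over many cycles. That strength depends on geometry. The peptide must be loaded from its C-terminal end and SdrG from its own C terminus, as other arrangements can release at far lower forces. The terminal cysteines can readily be placed to achieve this.

The remaining question is whether the anchors would give way first. Fresh thiol-maleimide adducts are chemically reversible, and deliberate ring hydrolysis stabilises them. However, spontaneous exchange is slow, HEPES supplies no competing thiol, and each pull spends only milliseconds at high load. Ordinary maleimide-PEG attachment is compatible with SdrG measurements at these forces, so an added treatment is not justified. Detachment will still cut off some unfolding events, preferentially for the strongest designs, but those traces remain recognisable by a fingerprint without the expected domain increment.

The tip should carry SdrG through a C-terminal cysteine, and each construct should run from a free N-terminal Fgβ through ddFLN4 and the designed domain to its C-terminal cysteine. The one precaution is to retain early detachments as lower bounds on unfolding force when ranking. Confidence in this choice is high, with some risk that designs near 2 nN will be difficult to separate.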